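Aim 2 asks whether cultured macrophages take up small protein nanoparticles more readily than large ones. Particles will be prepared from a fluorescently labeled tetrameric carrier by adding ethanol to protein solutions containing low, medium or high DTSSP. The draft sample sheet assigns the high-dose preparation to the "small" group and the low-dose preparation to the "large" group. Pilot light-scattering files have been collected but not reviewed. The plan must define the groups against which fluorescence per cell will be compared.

Prepare the small group without DTSSP during desolvation, then pellet it, redisperse it in amine-free aqueous buffer and crosslink it there. The draft labels may be backward, because more DTSSP during assembly can enlarge particles, which would invert the uptake conclusion. Produce larger groups by titrating early DTSSP at a fixed 4:1 ethanol ratio. Since this trend is known from only one protein, size replicate batches in the same buffer before assigning groups. Analyze uptake against measured diameter, and report that the groups also differ in crosslinking history.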